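A malaria screener would expect more drug to leave fewer parasites. I read, though, that counts of dormant parasites often climb again at doses that harm their host liver cells, possibly because sick hosts can't dispose of damaged parasites.

My yeast reading is similar. DTT sets off recycling of the endoplasmic reticulum, yet probably obstructs the tag cleavage used to detect it, so the response is underestimated. Each treatment apparently has a second effect, on a step that the measurement takes for granted.

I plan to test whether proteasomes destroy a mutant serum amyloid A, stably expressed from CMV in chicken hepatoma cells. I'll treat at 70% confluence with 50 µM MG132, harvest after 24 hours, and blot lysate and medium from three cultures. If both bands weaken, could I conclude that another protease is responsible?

I too am taking a cellular step for granted under a sweeping treatment, and its failure would conceal the effect. Mine is synthesis, where theirs was disposal, so RNA is the place to look. With less being made, real stabilisation could be invisible, and I'd chase the wrong protease.

So I couldn't conclude that. This regimen can lower the transcript despite CMV, and the mutant protein can sink severalfold in both compartments. Why is unknown, and the evidence is sparse. I'll quantify transgene mRNA for every blotted condition. If it drops too, I'll leave degradation undecided and run a short chase at 1–10 µM, seeking slower loss in viable cells with both MG132 and epoxomicin.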